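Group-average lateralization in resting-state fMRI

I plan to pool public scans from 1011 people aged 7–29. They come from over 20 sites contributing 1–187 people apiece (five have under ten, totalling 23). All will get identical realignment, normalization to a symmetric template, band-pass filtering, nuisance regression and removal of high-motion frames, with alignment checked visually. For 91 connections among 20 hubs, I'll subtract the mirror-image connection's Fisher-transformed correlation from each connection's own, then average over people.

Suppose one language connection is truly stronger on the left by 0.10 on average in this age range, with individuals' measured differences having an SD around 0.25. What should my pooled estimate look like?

I first ask what differs between a connection and its mirror besides side. Both come from the same person, scanner and retained frames, so additive site effects largely cancel. The symmetric template reduces anatomical mismatch too.

Could the tiny sites still distort things? Because I am averaging over people, their 23 participants carry only 2.3% of the weight. Even if all shared a bias of 0.10, as large as the effect itself, the mean would move by about 0.002. I can dismiss that.

What would not cancel is a side-specific error, such as uneven coil sensitivity. Yet a sizeable bias of 0.05 at the largest site would shift the mean by only about 0.009. Changing the conclusion would take a large bias in the same direction across several big sites, and nothing here suggests one.

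The standard error is 0.25 divided by the square root of 1011, or about 0.008. I therefore expect a pooled estimate near 0.10 leftward, usually between 0.085 and 0.115, with slightly more uncertainty if site differences remain. That gives a t statistic near 13, comfortably surviving correction for 91 connections.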